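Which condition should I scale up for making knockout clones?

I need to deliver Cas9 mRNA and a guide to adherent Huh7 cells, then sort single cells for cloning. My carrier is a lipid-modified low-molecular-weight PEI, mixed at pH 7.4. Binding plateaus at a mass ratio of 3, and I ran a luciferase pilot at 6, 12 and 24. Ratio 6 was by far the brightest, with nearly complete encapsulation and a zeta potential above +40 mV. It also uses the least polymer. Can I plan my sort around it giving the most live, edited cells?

Not until you have sized it. With this kind of carrier, a ratio can bind all the RNA and carry a high charge yet still clump into micron-sized particles. These probably sink onto the monolayer and deliver a heavier dose, since settling speed scales with diameter squared. Your brightest condition could thus leave the fewest healthy cells, despite containing the least polymer.

Here is what I would do before booking the sorter.

1. Keep 6, 12 and 24, which are two, four and eight times your binding threshold. Make them with your real Cas9 mRNA and guide at a fixed total RNA dose.

2. Run dynamic light scattering after your normal complexation wait, ideally in medium as well. Read the diameter itself, because polydispersity can look respectable in a clumped sample. Check viability in matching wells.

3. If ratio 6 is around a micron or larger, mix the identical composition at about pH 5.4 to protonate more amines. Add controls with buffer alone and polymer alone. If the particles shrink and survival improves, aggregation is implicated.

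4. Follow fluorescently labeled RNA at about 4, 8 and 24 hours. Big spots and uptake that peaks early would fit settling.

5. Measure editing directly, for example by digital PCR, and pick among the dispersed conditions that the cells tolerate. A severalfold advantage in luciferase may buy only a modest gain in editing. Try 12 or 24 before using acid-mixed 6 for production, because acidic mixing can cost a substantial part of your editing.

Then plan the sort from that condition. Wells needed are roughly the clones wanted divided by the product of cloning efficiency and the fraction of clones with every allele disrupted.

The support for this mechanism is limited, and pH can affect more than size, so trust your own checks. If all three preparations are small, free polymer may well drive toxicity, and ratio 6 could be your best choice.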